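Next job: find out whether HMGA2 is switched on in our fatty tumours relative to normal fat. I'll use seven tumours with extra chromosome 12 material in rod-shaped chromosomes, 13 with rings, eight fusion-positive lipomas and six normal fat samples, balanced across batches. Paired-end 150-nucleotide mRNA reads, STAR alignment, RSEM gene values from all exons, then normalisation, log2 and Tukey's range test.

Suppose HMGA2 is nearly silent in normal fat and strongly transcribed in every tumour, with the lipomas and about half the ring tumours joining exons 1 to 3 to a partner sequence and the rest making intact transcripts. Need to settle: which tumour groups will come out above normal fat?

All three tumour groups should come out clearly above normal fat: the rod-chromosome tumours, the ring tumours and the fusion-positive lipomas.

The point to weigh is that gene values use all exons, whereas the fusion transcripts keep only exons 1 to 3. They lose the last two exons, including the long 3′ untranslated region that makes up most of the full-length message. They will therefore yield fewer HMGA2 reads per transcript, and RSEM may underestimate their abundance, perhaps by roughly several-fold, depending on coverage and the isoforms in the annotation.

To change the answer, that loss would have to bring a strongly transcribed gene down to a nearly silent baseline. It should not come close. The retained exons provide hundreds of mappable bases, and STAR can align reads within them even when junction-spanning pairs are lost. Strong expression against near silence plausibly means a difference of roughly a hundredfold or more, so giving up two or three log2 units still leaves a wide gap.

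The ring group may be more spread out because it mixes intact and truncated transcripts, but both kinds sit well above fat. With 7, 13 and 8 tumours against six controls, and a small offset added before taking logs of zero values, Tukey's test should separate each group from normal. The lipomas may read lower than tumours with intact transcripts, but HMGA2 will score as switched on in every group.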